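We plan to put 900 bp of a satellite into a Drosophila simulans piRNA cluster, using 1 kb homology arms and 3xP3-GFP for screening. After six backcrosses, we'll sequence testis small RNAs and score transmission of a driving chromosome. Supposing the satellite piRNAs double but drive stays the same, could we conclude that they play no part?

Your screening cassette stays inside the locus whose output you are testing. A strong promoter placed in heterochromatin may change how neighbouring transcripts are made or routed, yielding RNAs that can be counted but don't work. Here 3xP3 could leave you with twice the reads and lead you to dismiss a real suppressor of drive.

In D. melanogaster, a retained marker can mask an insert's effect despite confirmed overexpression. That rests on one construct, so in your species it is a suspicion to test. Flank GFP with loxP sites, excise it with Cre, cross Cre out, and confirm by PCR that the satellite remains. Then repeat both assays. Seek corroboration by raising the RNAs from their native locus, accepting Kipferl loss only if replicated sequencing shows a rise in testes of your assayed genotype. A null that survives excision applies only to that dose and driver haplotype.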